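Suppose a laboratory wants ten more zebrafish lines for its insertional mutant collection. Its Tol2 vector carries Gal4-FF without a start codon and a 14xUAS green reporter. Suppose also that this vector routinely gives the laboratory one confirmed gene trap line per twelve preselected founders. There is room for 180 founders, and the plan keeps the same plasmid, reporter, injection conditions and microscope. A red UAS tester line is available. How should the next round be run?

**Question 1. When is Gal4-FF a poor choice, and is this such a case?**

It is a poor default for a new trap in which Gal4 has no start codon and is made as a fusion to the trapped protein. In a Tol2 backbone with a 14xUAS reporter, it can give dimmer embryos and at best a third as many lines as Gal4-VP16, probably because it drives the reporter too feebly for trap events to be noticed. A small screen can then come up empty. This laboratory, however, already gets confirmed lines from its vector at a known rate, and it is changing nothing in the setup. What matters is whether that rate meets its target.

**Question 2. Is there room for enough founders?**

Yes. The expected number of lines is the number of founders multiplied by the yield per founder, so 180 × 1/12 = 15. Reaching ten lines takes about 120 founders on average, and the other 60 give a reasonable margin for chance and losses. Rebuilding the vector with a stronger activator would cost time without meeting any need of this project. A side-by-side embryo comparison is useful before committing to an unfamiliar vector, but here the laboratory's own line yield answers the question more directly.

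**Question 3. What are the steps?**

Inject the plasmid with Tol2 transposase mRNA at the one-cell stage, using the laboratory's established doses. Score fluorescence at its usual age and settings, and preselect embryos by its usual standard until there are enough to give 180 adults. Cross those founders to the red UAS tester. Among offspring carrying the tester, keep those with matching green and red patterns, since a gene trap makes Gal4 and activates both reporters. Set aside green-only patterns, which come from enhancers acting directly on the vector's reporter. Go ahead with the existing Gal4-FF vector.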